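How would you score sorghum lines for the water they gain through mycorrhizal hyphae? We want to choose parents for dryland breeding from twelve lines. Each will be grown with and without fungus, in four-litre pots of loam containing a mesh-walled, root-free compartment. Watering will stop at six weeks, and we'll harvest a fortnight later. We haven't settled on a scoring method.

Best answer: Your candidates will be tested against an obstacle that they won't meet in service. A selection run that way can reward skill at passing the obstacle, because the untreated controls are held back by it and make any way around it look valuable.

The obstacle here is the mesh wall. As loam dries, the wall can become something like a partial air gap, even with soil pressed against both sides. Shrinkage is the probable reason, and hyphae seem to restore the connection. Scoring by colonised minus control could therefore favour lines whose fungi cross mesh well, and you might breed for an advantage that vanishes in the field.

Build the score on what undivided loam would do. Pack replicate 5 cm cores without fungus at pot density, half with mesh at mid-height. Wet them to saturation, then let the surface evaporate while you weigh twice daily and log tensiometers 1.25 cm above and below the midpoint.

Sample inside and outside every compartment, since lines will dry their pots differently. With a retention curve and the paired tensiometer readings, turn each outside value into two expected inside values, one with mesh and one without. Confirm that controls follow the first. Score each line by how much drier its colonised compartments are than the second, allowing for replicate uncertainty.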